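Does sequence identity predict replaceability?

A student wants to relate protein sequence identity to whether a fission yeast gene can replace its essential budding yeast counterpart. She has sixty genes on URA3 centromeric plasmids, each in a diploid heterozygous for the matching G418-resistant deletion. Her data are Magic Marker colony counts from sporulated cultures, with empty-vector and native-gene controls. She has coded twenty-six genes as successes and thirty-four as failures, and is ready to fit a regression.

Consider how a failure enters her table. A plate holds rescued haploids plus background, and scores positive only when the total clearly exceeds background. Weak rescue can therefore vanish. This may not be the whole explanation, since even native genes are sometimes missed.

If a fraction f of genes complement and plating misses a fraction m of those, the observed fraction is f(1 − m), ignoring false positives. Because m can be around a third, the loss matters. If it also varies with identity, it distorts the slope, and no uniform correction repairs that. Each negative needs retesting, even where the native control worked, since that control demonstrates only detection of strong rescue.

Meiosis suggests the test. Every tetrad contains two wild-type and two deletion spores, so without rescue at most two survive. Rescue permits three or four, depending on which spores inherit the plasmid. Inheritance is about equally likely for both genotypes, so the number of plasmid-bearing wild-type spores, W, estimates how many deletion spores had a chance of rescue. The procedure follows.

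1. Retain clear plating positives after confirming plasmid dependence.
2. Dissect all thirty-four negatives, with both controls, on nonselective medium, and wait about a week.
3. Replica-plate all survivors, including tiny ones. Rescued spores resist G418, grow without uracil, and fail on 5-FOA.
4. Begin with twenty tetrads each, continuing until W is about fifteen.
5. Code recurring rescue as success, marked partial if colonies are consistently smaller than with the native gene. Code failure only when adequate dissection finds none and the native control rescues. A failed native control or surviving empty-vector deletion spores means unresolved.
6. Keep both assays in separate columns and fit the resolved calls.

Evidence for the size of m is thin and laboratories report mixed results, so she should check how many calls change. Remaining failures may still reflect expression, localization, or codon differences.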